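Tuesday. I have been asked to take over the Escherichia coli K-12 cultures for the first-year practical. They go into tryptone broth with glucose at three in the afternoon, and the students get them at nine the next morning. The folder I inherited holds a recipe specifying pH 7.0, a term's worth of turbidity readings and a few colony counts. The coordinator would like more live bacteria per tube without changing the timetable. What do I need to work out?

A morning colony count reflects both how many cells grew and how many survived hours in their own waste. With glucose present, mine will make acid, so the pH that suits early growth may be a poor place to begin.

My instinct is to nudge the recipe to 7.3, but such a small step could miss the benefit. Even fastidious Haemophilus influenzae grows well in supplemented brain-heart infusion set to 9.0, with about fourfold more survivors at 18 hours than from 7.5. The extra base probably soaks up acid. That figure has a narrow basis, and I can't assume K-12 shares it.

So I'll try 7.0, 7.5, 8.5 and 9.0. I'll add NaOH after autoclaving, to avoid heating sugar in alkali, then filter-sterilize and inoculate equally. At nine I'll read the final pH and plate dilutions, taking CFU/ml as colonies × dilution factor ÷ ml plated. The turbidity records can't decide this, since dead cells scatter light too. After three separate nights, I'll keep whichever start leaves the most alive.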